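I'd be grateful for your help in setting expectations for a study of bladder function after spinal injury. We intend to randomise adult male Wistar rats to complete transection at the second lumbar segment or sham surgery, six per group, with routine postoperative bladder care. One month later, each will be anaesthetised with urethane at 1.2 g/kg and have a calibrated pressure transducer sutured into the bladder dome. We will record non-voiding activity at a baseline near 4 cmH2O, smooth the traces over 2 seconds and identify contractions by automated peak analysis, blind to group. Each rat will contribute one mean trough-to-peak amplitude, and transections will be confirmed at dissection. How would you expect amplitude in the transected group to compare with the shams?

I start with what the bladder goes through. A cut at the second lumbar segment removes descending control and disturbs the sympathetic outflow, but lies above the rat's parasympathetic centre at L6 to S1. The bladder is initially areflexic, filling and stretching between manual expressions. Over the following weeks, spinal reflexes return, the wall thickens, and afferents and muscle become more excitable. By a month, I'd expect stronger, more coordinated non-voiding contractions.

Then I wonder about its state during recording. Amplitude depends on stretch, so different baseline pressures could create or conceal a difference. Here both groups are recorded near 4 cmH2O, and small residual mismatches are unlikely to rival the effect of transection. Equal pressure doesn't mean equal volume, though. An enlarged bladder converts wall tension into pressure less effectively, which could trim the difference, although its thicker wall partly compensates.

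On the day, the bladder also experiences urethane, exposure and a suture through its dome. Urethane can suppress reflex non-voiding contractions after spinal injury, which is my most serious reservation. To eliminate the difference, however, it would also have to suppress the enhanced activity of the wall itself, which contributes much of the signal at this low pressure and largely persists under anaesthesia. Handling irritation is shared by the shams and should subside with a consistent settling period. I therefore expect the remodelled state to remain measurable, with contractions slow enough to survive two-second smoothing.

I'd expect the transected rats to have a higher mean trough-to-peak amplitude than the shams, which should show only small fluctuations. The gap may be smaller than in awake animals, and I wouldn't commit to an exact ratio. I'd record bladder volume and weight to help interpret it, since larger contractions alone won't separate neural changes from muscle remodelling.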